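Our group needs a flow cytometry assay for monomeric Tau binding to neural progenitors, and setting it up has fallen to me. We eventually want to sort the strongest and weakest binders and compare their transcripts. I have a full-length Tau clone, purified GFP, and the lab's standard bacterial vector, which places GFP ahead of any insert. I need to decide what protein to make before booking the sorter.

Most people would drop Tau into the standard vector, reasoning that GFP will sit far from the repeats that bind heparan sulfate. But Tau's N-terminus also appears to contact membranes, and fusing APEX2 there can remove detectable cell binding. GFP is about the same size. I could end up calling the cells nonbinders or sorting them on autofluorescence.

My default will therefore be GFP at the C-terminus. I will also purify the N-terminal version, because the evidence comes from APEX2 in one cell line and the masking explanation is unproven.

I will incubate neuroblastoma cells with each fusion or GFP alone at 50, 200 and 600 nM, without serum, for 30 minutes at 4 °C. After cold washes, I will record median fluorescence of live single cells, remove autofluorescence, and correct for each preparation's brightness per mole. Net binding is then fusion signal minus free GFP signal.

Only a construct whose net signal grows with concentration goes onto the progenitors. If both stay flat, I will test untagged Tau by immunoblot.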